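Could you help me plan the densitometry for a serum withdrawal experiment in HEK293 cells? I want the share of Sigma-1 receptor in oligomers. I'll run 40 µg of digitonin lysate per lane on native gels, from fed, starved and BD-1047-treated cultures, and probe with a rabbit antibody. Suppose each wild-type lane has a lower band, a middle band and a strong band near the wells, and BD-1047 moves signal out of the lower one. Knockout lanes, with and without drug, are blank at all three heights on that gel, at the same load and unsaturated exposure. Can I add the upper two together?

Yes, add them. A high band has to be excluded when it persists in cells without the receptor, as happens on heavily loaded native blots of ARPE-19 RIPA lysate probed with sc-137075. Yours is missing from knockout lysate on the same gel, at matching load and exposure, so it depends on the receptor. Real oligomers can be very large, and dropping this band would discard signal that you want to measure.

1. Work from the unsaturated image you describe, so that differences in intensity are preserved in even the strongest band.

2. Draw one box around each of the three bands. Keep the boundaries at the same heights in the fed, starved and BD-1047 lanes.

3. Subtract the local membrane signal from each box. Call the corrected top intensity T, the middle O and the lower P. The lower band, which loses signal with the antagonist, is your protomer pool and may also include dimers.

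4. Calculate the oligomer fraction as (T + O)/(T + O + P), taking all three values from one lane. The protomer fraction is P/(T + O + P), so the two add up to one.

5. Record T/(T + O + P) and O/(T + O + P) separately if you also want to see whether starvation redistributes signal between the larger and smaller species.

6. Do the same arithmetic for each independent culture, and compare starved cells with the fed cells on their own gel. The BD-1047 lane gives you an antagonist response against which to view the size of any change.

Report the difference between starved and fed cultures, with its spread across replicates, as a change in the oligomer fraction of extracted receptor, with both upper bands included.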